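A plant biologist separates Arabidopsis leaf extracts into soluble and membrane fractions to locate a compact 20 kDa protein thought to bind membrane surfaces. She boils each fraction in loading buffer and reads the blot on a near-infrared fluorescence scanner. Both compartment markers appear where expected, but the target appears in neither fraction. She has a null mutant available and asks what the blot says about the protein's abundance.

Write the background-corrected fluorescence as F = a × p × r. Here a represents antibody and scanner response, p is the protein present, and r is its recovery through preparation and blotting.

A blank could reflect a small value of any factor. Blaming a or p assumes that r is high, but boiling in SDS can abolish detection even of a compact protein that merely associates with membranes. Dividing by a marker leaves r(target)/r(marker) in the result, so normalization cannot repair this.

Two aliquots of one fraction on one blot share a and p. A reproducible difference between them must therefore come from r, which gives the test.

Prepare wild-type and mutant fractions cold with protease inhibitors. Add reducing Laemmli buffer, then compare equal aliquots kept at room temperature for 10–15 minutes or at 95 °C for 5 minutes. A wild-type-specific band confined to unheated lanes shows that heating hid the protein. Equal bands justify boiling, while two blanks mean only "not detected." Such losses are sparsely documented, so the pair must decide for this protein.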